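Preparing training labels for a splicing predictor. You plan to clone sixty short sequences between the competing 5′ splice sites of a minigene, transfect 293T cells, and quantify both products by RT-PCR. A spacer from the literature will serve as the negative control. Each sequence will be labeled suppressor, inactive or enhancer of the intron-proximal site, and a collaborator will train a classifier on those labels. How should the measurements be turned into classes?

The usual approach is to test every sequence against the spacer, which makes every label depend on that spacer being inert. In 293T minigenes, supposedly neutral inserts disagree, and even a published control screened against exonic elements can suppress the proximal site. Against such a baseline, real suppressors can be labeled inactive and inert sequences labeled enhancers. The classifier then learns those errors. Extra replicates won't remove the offset.

Set the baseline with several sequences before exporting any labels.

1. Pick six to nine unrelated controls of the same length as the candidates.
2. Screen them for exonic enhancers, exonic silencers and conserved intronic motifs of five to seven bases, covering all members of each motif family. Checking the cloning junctions costs little.
3. Transfect controls and candidates together in triplicate. For each well, calculate distal use as distal / (distal + proximal).
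4. Remove a control only if it both matches a motif and shifts splicing in the predicted direction, and record the removal. Leave unexplained outliers in view.
5. Test each candidate against the average of the remaining controls by t test at p < 0.01. Controls can pass this test too, so also ask whether the shift stands out from the spread among control sequences.
6. Repeat the comparison against the most suppressive remaining control, the one with the highest distal use. Flag suppressors that pass only the earlier comparison, since this stricter one can lose weak effects.

If you already hold labels based on the spacer alone, run it in triplicate beside six screened controls and a known suppressor. Troubleshoot and repeat if the suppressor fails to raise distal use clearly. Keep the labels if the spacer is central and the spread is much smaller than your effects. Otherwise, retest those candidates with the panel.

This procedure reveals disagreement among controls, although it hasn't been shown to produce more accurate labels. Send your collaborator the panel-based classes with the control values and flags attached.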